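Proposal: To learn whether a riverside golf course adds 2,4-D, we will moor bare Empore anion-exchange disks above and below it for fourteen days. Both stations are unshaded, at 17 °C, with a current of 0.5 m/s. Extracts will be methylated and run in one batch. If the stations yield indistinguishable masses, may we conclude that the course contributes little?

Review: Unequal sampling rates are the usual objection, but your stations match in flow and temperature. My concern is that an unprotected collector is being trusted to stay unchanged for a fortnight. A device kept out beyond its working life reports partly on its own condition, and real differences can vanish in the resulting noise.

Bare Empore anion-exchange disks in such water can start losing structural integrity at about seven days. Nobody has established why. Yours are likely to give scattered masses, if they can be processed at all, so a null result could clear a real source.

Keep bare disks for screens of one to four days. For this comparison, fit 0.2 µm polyethersulfone membranes and calibrate the covered assembly. Even covered disks can reach half of equilibrium in six days, after which they increasingly underrepresent an early discharge. Determine the half-time for 2,4-D, divide the fortnight into consecutive deployments no longer than that, and record the condition of each replicate on retrieval.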